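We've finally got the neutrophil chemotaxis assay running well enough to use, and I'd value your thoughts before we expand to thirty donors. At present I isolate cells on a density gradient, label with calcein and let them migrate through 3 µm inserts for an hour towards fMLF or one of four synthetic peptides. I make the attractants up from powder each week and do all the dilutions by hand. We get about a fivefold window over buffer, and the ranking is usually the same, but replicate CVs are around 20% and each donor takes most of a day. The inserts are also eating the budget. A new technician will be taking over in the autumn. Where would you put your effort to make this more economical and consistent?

I'd put most of the effort into moving to a 96-well chemotaxis plate fed from frozen, ready-made dilutions. A fivefold window and stable ranking mean the assay is sound, and those two changes address cost, time and pipetting error together.

Start with the attractants. Make one batch of stocks for the whole study, with fMLF at 10 mM in DMSO, and freeze single-use dilution plates at −80 °C, sufficient for forty runs. Dilute into buffer containing 0.1% low-endotoxin BSA on the day, matching DMSO throughout. Check frozen against fresh once, and retain three or four concentrations per peptide, because chemotaxis curves are bell-shaped.

For the plate, I'd try a 3 µm ChemoTx, which takes about 30 µL below the filter and 25 µL above, starting with 50,000 cells per site for your usual hour. It generally costs much less per well than individual inserts, although loading without bubbles takes practice. A 96-well Transwell plate is more forgiving if that proves troublesome. Use quadruplicates and reverse pipetting, and remix the cells before each row, since settling inflates CVs. Around 10 to 15% is a reasonable target.

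Isolation is probably your biggest remaining time cost. Immunomagnetic negative selection from whole blood takes about half an hour and is easier to teach, but costs more, so keep the gradient if money is tighter than time. Either way, fix the interval from blood draw to assay and keep cells at room temperature. You could also skip labelling and measure migrated cells with an ATP luminescence reagent, though I'd keep calcein if it isn't holding you up.

Include buffer, fMLF and a cell standard curve on every plate, and report percentage of input migrated alongside the response relative to fMLF. Compare old and new methods on three donors, then lock the protocol before starting the thirty. Have the technician run two or three split samples alongside you, with written acceptance limits, so the handover doesn't masquerade as donor variation.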